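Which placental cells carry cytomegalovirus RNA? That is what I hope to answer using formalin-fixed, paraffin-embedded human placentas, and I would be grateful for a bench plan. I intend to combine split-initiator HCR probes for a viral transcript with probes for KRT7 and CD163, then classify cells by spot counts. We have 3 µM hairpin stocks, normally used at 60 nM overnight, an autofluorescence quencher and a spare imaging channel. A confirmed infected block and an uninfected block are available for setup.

The choice that matters most is hairpin concentration. Overnight amplification at 60 nM can leave nonspecific spots in paraffin tissue, so uninfected cells could be scored as infected. At 6 nM, HCR detects viral RNA specifically in quenched human placenta prepared this way. Check it with your own three targets, especially any that are scarce.

1. Cut adjacent sections from the infected block. Assign them to 6 or 60 nM of each hairpin, with and without probes. Omitting probes exposes probe-independent signal.
2. Add a section that gets no hairpins, to show autofluorescence. Probe uninfected sections at both concentrations to show off-target signal in the viral channel.
3. Hybridize and wash as usual.
4. For each 6 nM slide, take 0.2 µL of each hairpin stock. For 60 nM, take 2 µL. Heat the hairpins in separate tubes at 95 °C for 90 seconds, then cool them in the dark at room temperature for 30 minutes.
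5. While they cool, equilibrate the sections in amplification buffer for 30 minutes.
6. Combine the hairpins in 100 µL of amplification buffer per slide. Apply, coverslip and leave for 12 to 16 hours in the dark at room temperature.
7. Wash in 5× SSC with 0.1% Tween 20 for 5, 15, 15 and 5 minutes.
8. Give every slide the same quenching treatment and acquisition settings. Some autofluorescence may survive, particularly in green, and you can exclude cells that are bright in your spare, dye-free channel.
9. Compare spots per cell across the conditions. Reporting these as absolute molecule numbers would need independent validation.

Retain 60 nM if its controls are clean and dilution loses real spots. If neither setting is satisfactory, 20 nM or a shortened 60 nM incubation is worth a run. If viral and marker spots hold at 6 nM while false spots fall or stay low, stain your placentas at 6 nM.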